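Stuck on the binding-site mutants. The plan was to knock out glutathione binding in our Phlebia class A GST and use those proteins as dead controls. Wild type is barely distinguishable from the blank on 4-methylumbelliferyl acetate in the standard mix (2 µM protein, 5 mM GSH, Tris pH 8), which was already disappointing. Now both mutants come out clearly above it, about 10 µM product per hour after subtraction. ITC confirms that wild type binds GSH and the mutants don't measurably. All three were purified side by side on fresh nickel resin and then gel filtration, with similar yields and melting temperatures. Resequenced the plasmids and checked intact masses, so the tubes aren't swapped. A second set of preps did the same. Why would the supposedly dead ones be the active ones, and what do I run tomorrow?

Most likely glutathione is suppressing your wild type. Fungal class A GSTs can slowly cleave this ester without GSH, and adding it speeds up some isoforms but inhibits others, probably because the ester and GSH sites overlap. At 5 mM GSH, wild type would be occupied and inhibited, while the mutants stay open. About five turnovers per hour fits this reaction.

Tomorrow, I'd run these with a protein-free blank for every condition, since GSH itself cleaves the ester:

1. Assay all three proteins with and without 5 mM GSH, keeping 2 µM protein and reading for an hour. If I'm right, wild type will become active without it and the mutants will barely change. This is the deciding experiment.
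2. Titrate GSH into wild type from zero to 5 mM, bracketing your ITC Kd. Inhibition should track occupancy, although competition from the ester can shift it higher. Check that the GSH stock is neutralised.
3. Try S-methylglutathione or glutathione sulfonate. Inhibition of wild type alone would support site occupancy, without the thiol background.

If wild type stays inactive without GSH, the mutations may have created the activity by opening the pocket or introducing a nucleophile. A contaminating E. coli esterase is less likely given your matched, repeated preps, but you can test an empty-vector mock purification or check whether activity follows the GST peak through ion exchange.

Either way, these mutants aren't dead controls for this ester. For GSH-dependent activity, try CDNB or phenethyl isothiocyanate, after confirming that wild type accepts it. If wild type does work without GSH, you can use inhibition of that reaction to measure ligand binding.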